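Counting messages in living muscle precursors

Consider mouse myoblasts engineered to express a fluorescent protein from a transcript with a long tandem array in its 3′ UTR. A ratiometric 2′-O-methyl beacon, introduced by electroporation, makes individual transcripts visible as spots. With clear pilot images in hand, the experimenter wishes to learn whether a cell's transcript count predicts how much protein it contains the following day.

Settle the probe concentration first, because it can alter both quantities. Although these beacons neither recruit RNase H nor block ribosomes, loading at roughly 1.6 µM or above can increase target mRNA and protein in certain lines. Stabilization is the suspected mechanism. Few lines have been characterized, so myoblasts need their own calibration.

1. Load a series spanning 0.05-5 µM, fix 5 hours later, and stain the coding region by single-molecule FISH.
2. Locate spots independently in both channels in three dimensions. Calculate matched/FISH, which exposes missed transcripts, and matched/beacon.
3. Find where agreement levels off. Two-color FISH on the same transcript sets the practical ceiling, often around three quarters.
4. In parallel cultures, compare mRNA by quantitative RT-PCR and protein by flow cytometry with probe-free electroporated controls, at 24 hours and at each planned readout. This step is essential, since FISH will faithfully confirm an inflated count.
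5. Adopt the smallest plateau concentration that changes neither measure. A sensible starting range is 0.4-0.8 µM.

Collect the live counts between 30 minutes and 5 hours after delivery.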